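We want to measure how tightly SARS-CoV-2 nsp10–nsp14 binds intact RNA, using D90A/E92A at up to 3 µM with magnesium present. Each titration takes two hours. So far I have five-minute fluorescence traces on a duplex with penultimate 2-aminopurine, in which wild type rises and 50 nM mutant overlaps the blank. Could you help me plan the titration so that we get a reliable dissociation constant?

First establish that the RNA survives. Your five minutes could fall within a lag preceding slow, nsp10-dependent cleavage. Such activity has been reported for this mutant, although other groups find none by FRET or gels, for reasons unknown.

Follow your highest protein concentration for the full two hours against enzyme-free RNA, then run a gel. Include separately purified mutant alone, nsp10 alone and both together at matching concentrations. Cleavage requiring both supports intrinsic activity, with wild-type carryover still possible, whereas comparable cleavage by either suggests contaminating RNase. Fit binding only under conditions where cleavage is undetectable.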